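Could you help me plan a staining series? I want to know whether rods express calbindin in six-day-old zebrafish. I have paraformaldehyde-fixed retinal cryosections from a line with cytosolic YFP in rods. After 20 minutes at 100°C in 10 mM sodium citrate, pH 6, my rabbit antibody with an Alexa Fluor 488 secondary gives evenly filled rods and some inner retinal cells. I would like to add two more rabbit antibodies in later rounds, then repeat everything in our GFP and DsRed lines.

Treat calbindin in rods as undetermined, because YFP could supply all of their green signal. Your retrieval can quench GFP, but YFP and DsRed can withstand both boiling and lithium borohydride. Even filling settles nothing, since reporter and target would both occupy the cytoplasm. The inner retinal labelling may be real if those cells lack reporter and the antibody is validated.

1. Test every line first. The evidence is qualitative, comes from a few larval lines, and is mixed across labs. Image unstained sections before and after your exact treatment at the staining exposure. Use a treated non-transgenic sibling to judge autofluorescence.
2. Unless the reporter falls to that level, give it its own channel in every round. This matters most. Avoid 488 dyes with YFP and 555 dyes with DsRed. Detect calbindin with Alexa Fluor 647 and let YFP identify rods, or stain non-transgenic siblings.
3. Where GFP does disappear, reuse its channel. Recover it with anti-GFP in the final round, because that boosted signal can be hard to remove.
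4. Check each dye's inactivation separately. Lithium borohydride at 1–2 mg/ml for 30 minutes under white light should bleach CoraLite dyes but may only reduce Alexa Fluor 488 and 647. Alexa Fluor 555 resists it, so use citrate at 60°C for 20–30 minutes. Image for carryover before restaining.
5. Put weak targets early and persistent labels last. With three rabbit primaries, use a secondary only in round one and directly conjugated primaries afterwards. Align the rounds on DAPI, which persists.
6. Carry a no-primary section from the same reporter line through everything, since a wild-type section cannot show leftover reporter.

Conclude that rods express calbindin only if they label in a separate channel or in non-transgenic tissue, and lose that label when the primary is omitted.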